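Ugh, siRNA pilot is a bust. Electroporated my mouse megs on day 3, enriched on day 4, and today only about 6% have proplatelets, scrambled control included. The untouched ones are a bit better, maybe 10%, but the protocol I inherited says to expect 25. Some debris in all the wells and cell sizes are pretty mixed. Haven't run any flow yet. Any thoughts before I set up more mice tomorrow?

I'd hold off on a full set of mice tomorrow. Your untouched cells are also well below target, so the main problem is probably the culture or scoring time. Electroporation may cost a little extra, but 6% versus 10% in one pilot could be noise, and you can't judge the siRNA yet.

My first bet, given the mixed sizes, is immature cells or weak enrichment, with small cells inflating your denominator. Next is timing, as you may be ahead of the peak. Third is poor health from old TPO, a different serum lot, crowding or rough handling. Also check where that 25% came from, since fetal liver generally outperforms adult marrow and people count differently.

Today, rescore only the large cells, and keep some wells to score tomorrow. Run the rest for CD41, CD42 and viability, plus ploidy if you can, comparing untouched with scrambled. Use wide scatter gates and avoid fine strainers so you keep the biggest cells.

If few cells are CD41 positive but those look mature, tighten the enrichment with a 1.5%/3% BSA gradient, settling for 30 to 40 minutes and keeping only the bottom. If CD42 is low and most are 8N or below, use fresh TPO at 50 ng/ml and allow another day. If untouched viability is poor, reduce density, use wide-bore tips and compare serum lots. If they're mature and healthy, timing or plating is likelier, so try fibrinogen-coated wells and score at several times.

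Next prep, also plate half without serum straight after enrichment, keeping TPO constant. This can raise proplatelet formation within 24 hours, apparently by holding cells in G1, even without the hirudin that marrow cells usually need in serum. Results vary between labs, so compare viability and absolute counts too, since losing round cells inflates the percentage. Keep serum wells when testing the siRNA, as starvation could mask its effect.

If tomorrow's slot can't move, do one small prep comparing old and fresh TPO, with enrichment on day 4 or 5. Once the baseline is steady, compare untouched, pulse-only and scrambled cells. Should the pulse prove harmful, soften it or electroporate earlier, checking that knockdown lasts until scoring. Lentiviral shRNA is the fallback.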